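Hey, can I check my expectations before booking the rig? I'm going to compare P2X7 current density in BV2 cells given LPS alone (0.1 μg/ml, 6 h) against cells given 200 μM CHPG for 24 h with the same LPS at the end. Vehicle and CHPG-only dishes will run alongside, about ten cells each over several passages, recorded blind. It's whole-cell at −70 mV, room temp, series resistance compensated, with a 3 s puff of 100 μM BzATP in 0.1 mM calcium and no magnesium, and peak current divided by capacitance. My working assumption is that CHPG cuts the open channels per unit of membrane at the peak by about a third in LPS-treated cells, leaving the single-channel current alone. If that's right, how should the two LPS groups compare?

Over the treatment period, a BV2 cell may spread or enlarge, and CHPG could modify that response. However, capacitance tracks membrane area, and the assumed effect is already expressed per unit of membrane. A larger cell gives proportionally more current and capacitance, so size cancels.

The cell then leaves its medium, cools, sits in low-divalent solution and is dialysed by the pipette. These steps could let some regulation fade, but changes built up over hours are unlikely to vanish within minutes, and both groups receive the same handling. BzATP drifting from earlier puffs could also facilitate receptors in neighbouring cells, but a brief local application is rapidly diluted, making a one-third bias between groups unlikely.

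During the three-second puff, the cell is held at the same voltage in the same solutions. Peak current density is then simply open channels per unit area multiplied by single-channel current, divided by specific capacitance.

If the assumption holds, the CHPG plus LPS group should show about two-thirds of the inward current density of LPS alone, for example −20 against −30 pA/pF. The recording would not distinguish fewer receptors from a lower open probability.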